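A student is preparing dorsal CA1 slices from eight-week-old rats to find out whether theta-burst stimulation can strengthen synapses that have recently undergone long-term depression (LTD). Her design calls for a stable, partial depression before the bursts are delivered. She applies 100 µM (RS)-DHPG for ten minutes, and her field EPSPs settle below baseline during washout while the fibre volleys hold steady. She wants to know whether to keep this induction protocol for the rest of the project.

**Question 1. When would 100 µM be too little?**

It falls short when the aim is to measure or compare maximal LTD. It gives only about half the maximum, and dorsal slices need about 1 mM, checked at 3 mM.

**Question 2. Does that concern apply to her?**

It does not. Her design requires partial depression, and none of her conclusions depends on where the ceiling lies.

**Question 3. What should she do?**

She should keep using 100 µM for ten minutes, which reliably induces submaximal LTD, and deliver the bursts once responses stabilise.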